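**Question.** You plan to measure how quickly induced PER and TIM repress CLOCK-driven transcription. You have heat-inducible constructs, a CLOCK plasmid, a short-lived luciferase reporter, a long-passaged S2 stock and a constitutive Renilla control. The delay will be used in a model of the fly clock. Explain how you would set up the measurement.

**Model answer.** Uneven transfection is the obvious concern, but the Renilla control allows normalization.

Less obviously, the measured interval includes a step performed by an uncharacterized host. Established stocks can carry unrelated defects that become rate-limiting. Some engineered yeast, possibly through chromosome rearrangements, grows slowly however good the enzyme being tested.

Here the host must move the repressors into the nucleus. Poor transport could lengthen the apparent delay and put a culture artefact into the model.

Some S2 sublines appear deficient in importin α1, which PER/TIM entry requires but which does not seem to limit period in flies. I would therefore run matched wells with constitutive full-length importin α1 or empty vector, each with controls lacking PER and TIM. Alongside luminescence, I would score localization from zero to eight hours. If importin advances entry and repression, I would report its contribution and check the timing in pacemaker neurons before modelling it.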